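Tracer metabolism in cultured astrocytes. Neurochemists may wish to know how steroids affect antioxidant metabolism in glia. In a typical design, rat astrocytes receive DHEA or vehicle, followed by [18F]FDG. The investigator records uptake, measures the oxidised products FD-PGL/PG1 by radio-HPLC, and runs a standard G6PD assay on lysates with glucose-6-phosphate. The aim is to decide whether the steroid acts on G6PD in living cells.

A quick report would take an undiminished peak to mean that DHEA missed its target, or that hexose-6-phosphate dehydrogenase (H6PD) makes the product. Neither follows. Inhibition of natural substrate oxidation does not fix the sign of the tracer response. Both DHEA and the more selective G6PDi-1 can elevate uptake and FD-PGL/PG1, although the metabolite falls sharply after G6PD knockdown and is nearly indifferent to H6PD knockdown.

The drug and the enzyme must therefore be examined separately. For the drug, compare treated and untreated lysates on FDG-6-phosphate as well as glucose-6-phosphate (30 mM substrate, 0.6 mM NADP+, 340 nm). For the enzyme, prepare individual G6PD and H6PD knockdowns, verified by immunoblotting after about three days. Label these intact cultures for an hour in 1 g/L glucose, and multiply the peak's share of total area by uptake per cell. Only a decrease on knockdown supports an assignment.

This behaviour is known from a few cancer cell experiments, and the literature is divided. Readers should run these controls before assuming it applies to astrocytes.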